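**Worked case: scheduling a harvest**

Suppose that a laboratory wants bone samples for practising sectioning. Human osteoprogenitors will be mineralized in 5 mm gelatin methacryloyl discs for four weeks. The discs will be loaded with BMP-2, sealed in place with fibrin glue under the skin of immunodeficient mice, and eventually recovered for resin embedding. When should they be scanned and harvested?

Collecting an induced product after a long wait is risky if its stimulus ends and removal takes over. Fish-tank bacteria, for example, can resemble controls soon after antibiotic dosing stops, possibly because water exchange flushes out the change.

The corresponding loss in these gels occurs when no bone-inducing factor is added. Mineral visible in weeks 1–3 then resorbs after about week 5, according to the little evidence available. These discs, however, receive BMP-2, with which such implants form bone that is present at eleven weeks. An ordinary late endpoint is therefore appropriate. Scan once at week 11, harvest that day, and embed the samples as usual.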